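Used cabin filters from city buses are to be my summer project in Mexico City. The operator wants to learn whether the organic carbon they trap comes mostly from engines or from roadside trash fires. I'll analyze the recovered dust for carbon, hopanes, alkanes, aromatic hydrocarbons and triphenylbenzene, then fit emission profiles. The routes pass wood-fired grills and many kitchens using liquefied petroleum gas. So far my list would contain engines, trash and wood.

Gas needs a place on that list, however little carbon I expect from it. When Kathmandu Valley winter air is modeled this way, deleting a gas source of a percent or two raises garbage-derived organic carbon by roughly half. The fit looks almost equally good, and having triphenylbenzene as a garbage tracer doesn't stop it. I don't know that bus-filter dust will follow suit. If it does, a close ranking of engines and trash could turn on my source list.

I'll use natural gas as an approximate, unvalidated profile for the kitchens' fuel and make that the base run. I'll then take it out while leaving every sample, marker, weight and other profile alone. For each source, I'll compare the change with the model's uncertainty, giving no credit merely for assigning more carbon. Separately, I'll swap the trash and wood profiles one at a time and note the range.

If removing gas moves the estimates beyond their uncertainty, I'll give the operator both breakdowns and say whether the ranking holds in each.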